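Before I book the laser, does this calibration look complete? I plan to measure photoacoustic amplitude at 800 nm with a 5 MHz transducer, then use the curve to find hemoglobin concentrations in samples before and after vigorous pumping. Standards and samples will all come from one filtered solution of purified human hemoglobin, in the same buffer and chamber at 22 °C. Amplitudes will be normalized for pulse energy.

Using amplitude to measure concentration across a rough treatment raises the question of whether the treatment changes the absorber's packaging. In concentrated blood it can: rupturing cells lowers near-infrared amplitude roughly in proportion to the fraction lysed, with no hemoglobin lost. Reduced scattering is probably responsible.

That effect needs intact cells at the start, and your purified solution has none. The hemoglobin is already free in both standards and samples, so pumping cannot release any more, and there is no intact-cell fraction for the signal to follow. Your ordinary calibration is appropriate. Run standards spanning the expected concentrations, keep the geometry fixed, and read the samples from that curve.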